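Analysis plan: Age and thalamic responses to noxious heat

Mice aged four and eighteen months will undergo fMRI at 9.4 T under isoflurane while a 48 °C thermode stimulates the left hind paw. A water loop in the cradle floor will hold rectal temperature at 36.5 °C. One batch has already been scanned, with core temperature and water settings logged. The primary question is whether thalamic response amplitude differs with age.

The age comparison will be interpreted only after skin–cradle temperature has been established. Approximately, contact temperature − core temperature = (heat loss − metabolic heat) / (contact area × conductance per unit area). Floor heating can thus produce contact at 44–47 °C alongside a normal core and a back near 35 °C. This exceeds the 40–42 °C nociceptor threshold and may recruit diffuse noxious inhibitory control, perhaps unequally in animals of different size.

1. Thin fiber-optic probes will be calibrated on the bench and in the field, where some read nearly 5 °C low.
2. In both age groups, we will measure the interface over the loop, at mid-trunk and at the front, in the bore after core temperature settles. Back, scalp and air will also be logged. Sites will be reported individually, and the hottest contact will govern decisions.
3. If it exceeds about 39 °C, remaining mice will be suspended on a grid in a chamber whose independently heated floor and shell keep the air near 36 °C.
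4. Rectal, dorsal and ventral values must then remain within about 0.5 °C of target.
5. Delivered paw temperature will be measured and tabulated beside these values, since it can fall about 2 °C short of the setting.
6. The first batch's conditions will be remeasured with its original cradle, coil and water settings. Otherwise, we will declare skin temperature unmeasured and a possible confound, noting that similar cradles give backs near 35 °C and ventral peaks of 40–47 °C, highest in conventional designs.
7. Per-animal thalamic amplitudes will be compared between ages within each warming arrangement.

The expected temperatures have a narrow evidence base, so our own readings take precedence. Interface values may exceed those at receptor depth, and we will not assume that uniform warming increases fMRI responses, which is untested.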